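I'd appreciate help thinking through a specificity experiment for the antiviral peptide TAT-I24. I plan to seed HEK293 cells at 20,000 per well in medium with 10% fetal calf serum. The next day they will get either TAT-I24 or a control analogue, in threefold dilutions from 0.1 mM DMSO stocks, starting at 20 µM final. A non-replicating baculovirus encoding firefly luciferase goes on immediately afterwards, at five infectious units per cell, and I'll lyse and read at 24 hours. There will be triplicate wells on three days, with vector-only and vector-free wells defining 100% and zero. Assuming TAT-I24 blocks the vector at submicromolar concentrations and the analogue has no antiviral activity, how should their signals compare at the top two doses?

Baculovirus enters HEK293 cells without replicating, and the cells must then transcribe and translate its luciferase gene. The signal therefore depends on healthy cells as well as successful delivery, and anything that damages them will look antiviral.

The peptides themselves could do that, but the clear hazard here is their solvent. Reaching 20 µM from a 0.1 mM stock is a fivefold dilution, giving 20% DMSO. The next dose, 6.7 µM, carries about 6.7%. HEK293 cells generally tolerate roughly 0.5 to 1% for a day, and serum will not protect them from these amounts.

Both peptides should therefore read near zero at 20 µM, because the cells will be dead. At 6.7 µM, TAT-I24 should remain near zero and the analogue should also be strongly reduced, perhaps to background. The inactive analogue will appear antiviral, and your vector-only wells will not reveal why, because they lack DMSO. Even the third dose, with about 2.2%, could be distorted.

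Make stocks of around 10 mM, so that the top dose contains 0.2% DMSO, or use aqueous stocks if solubility permits. Match the solvent in every well, including the vector-only controls, and run a parallel viability plate to pick up any toxicity from the peptides themselves. With healthy cells, you should then see TAT-I24 near zero and the analogue near 100% at both top doses.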